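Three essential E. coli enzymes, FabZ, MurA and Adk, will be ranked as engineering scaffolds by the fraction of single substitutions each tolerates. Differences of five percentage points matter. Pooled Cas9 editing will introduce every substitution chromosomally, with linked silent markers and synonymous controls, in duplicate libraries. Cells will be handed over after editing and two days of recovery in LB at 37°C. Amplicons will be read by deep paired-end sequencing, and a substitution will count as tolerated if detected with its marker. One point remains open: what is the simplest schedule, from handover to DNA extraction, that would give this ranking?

The simplest candidate is extraction at handover, on the reasoning that two days should eliminate cells lacking an essential enzyme. Sequencing, however, detects DNA whether or not its owner can divide. A recovery culture in LB reaches saturation after a limited number of doublings, and no passaging is stated. Cells with lethal edits can divide on inherited enzyme, then arrest with their marked allele intact. With deep reads and detection as the criterion, they would count as tolerant.

This might be harmless if it inflated all three scores equally, but that is unlikely. Losing MurA stops peptidoglycan synthesis and tends to lyse growing cells, whereas losing Adk stalls nucleotide and energy metabolism and can leave them intact. FabZ loss disrupts lipid supply with its own timing. Unequal persistence could plausibly exceed five percentage points and reorder the enzymes. Duplicates would reproduce the bias, and synonymous controls would not expose it. Washing removes free DNA but retains arrested cells, so dilution through growth is needed.

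Sequencing errors are a smaller concern, because overlapping reads and the linked marker limit false calls. Differences in editing efficiency can be judged from the synonymous controls. Passaging could itself lose viable variants, but transferring at least a hundred million cells comfortably covers libraries of several thousand substitutions. Very long competition would remove slow but functional mutants, which argues for a short, identical outgrowth.

The schedule is therefore to dilute each library 1:200 into fresh LB at 37°C on handover, grow to early stationary phase, repeat once, then pellet and extract. This takes about a day and gives roughly fifteen doublings, depleting non-dividing genomes about 40,000-fold, enough to clear variants initially represented by hundreds or thousands of reads. As one check within the same data, clearly inactivating active-site substitutions should have fallen to background in all three genes. Carryover at handover is a substantial risk, and two passages will probably be sufficient to remove it.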